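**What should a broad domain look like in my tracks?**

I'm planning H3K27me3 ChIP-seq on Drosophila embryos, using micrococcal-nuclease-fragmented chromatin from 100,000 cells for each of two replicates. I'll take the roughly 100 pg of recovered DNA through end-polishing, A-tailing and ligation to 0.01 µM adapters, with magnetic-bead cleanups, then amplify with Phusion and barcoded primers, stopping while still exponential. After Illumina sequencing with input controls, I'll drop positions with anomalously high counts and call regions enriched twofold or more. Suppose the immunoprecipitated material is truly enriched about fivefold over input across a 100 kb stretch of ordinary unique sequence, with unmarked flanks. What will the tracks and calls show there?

The immunoprecipitate may differ from input in starting amount and PCR cycles, so library losses need not cancel. However, 100 pg is roughly 600 million nucleosome-sized fragments. A fivefold-enriched 100 kb stretch of the fly genome contributes roughly two million, and even 1% recovery leaves about 20,000. The adapters remain in large molar excess. Amplification bias may roughen individual bins, but hiding the domain would require a sustained 2.5-fold bias against ordinary sequence, which is unlikely with exponential-phase PCR.

Nuclease preferences largely cancel against input from the same digest. Scaling by read depth does not give absolute occupancy, since marked regions take up more of the immunoprecipitated reads, but this tends to push unmarked flanks below one and preserves the contrast.

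The high-count filter could remove real signal only if set very low. It targets extreme stacks at individual positions, whereas this enrichment is modest and spread over many positions.

Both replicates should therefore show a broad, somewhat jagged plateau about fivefold above input across the 100 kb, falling to background at the flanks. The twofold threshold should recover essentially all of it, as one domain or as adjacent calls separated by small local dips.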